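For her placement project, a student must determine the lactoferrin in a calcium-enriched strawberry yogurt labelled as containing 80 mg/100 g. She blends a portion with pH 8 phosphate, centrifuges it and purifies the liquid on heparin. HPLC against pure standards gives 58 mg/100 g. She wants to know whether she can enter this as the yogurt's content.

**1. What should she check first?**

She should measure spike recovery, extracting twice in warm phosphate. Plain buffer often succeeds, but laboratories' results vary, and calibration misses preparation losses.

**2. What if recovery is below 90%?**

She should use pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Together these favour release and capture, while higher pH reduces recovery.

**3. Is changing the buffer enough?**

It may not be. Below 100 mg/100 g, two or three extractions can help. Supporting evidence is sparse, so she must retest spiked yogurt.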